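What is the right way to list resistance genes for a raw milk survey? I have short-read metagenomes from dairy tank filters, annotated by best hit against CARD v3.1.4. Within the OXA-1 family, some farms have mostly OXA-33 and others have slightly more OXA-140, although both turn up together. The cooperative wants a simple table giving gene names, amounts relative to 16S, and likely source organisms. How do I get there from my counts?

Most people would report each farm's biggest row, or add the rows and call the total OXA-1. The first choice loses part of the gene's abundance, and the second probably misnames it. In v3.1.4, OXA-33 and OXA-140 are incomplete copies of the same allele, OXA-4, so their ranking need not reflect any difference between farms.

1. Start with the references, since this decides which gene you are testing for. Align them with every family member and compare their lengths. OXA-140 (705 bp) and OXA-33 (768 bp) fit without mismatches inside OXA-4 (831 bp). Combine contained entries under the longer allele, however low its own count. Should several alleles contain an entry, retain them all.
2. Repeat the read search without discarding ties, and work out the proportion with multiple best matches. Those reads cannot settle the name, even at 100% identity.
3. Build an assembly for each filter and compare its predicted genes with full-length alleles. Check how much of each reference is covered and what ranks second, because fragments can match perfectly too. Name the allele only when the whole gene singles it out.
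4. Align reads back to that DNA sequence. Coverage should be even, and distinguishing bases should agree. Independently supported differences may reveal a second allele, which you should keep separate.
5. Fill the abundance column with (gene reads / gene length) / (16S reads / 16S length), using the complete gene and counting no read twice.
6. Check length-normalized gene coverage against contig coverage. A match supports the assembled context. More on the contig suggests some copies lack the gene, and more on the gene suggests it also occurs elsewhere. Propose hosts cautiously from neighboring genes, since environmental bacteria can carry clinically familiar alleles.

Include the family and the merged names beside each confirmed allele. For unassembled samples, enter "OXA-1 family, most likely OXA-4, from partial references OXA-33 and OXA-140."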